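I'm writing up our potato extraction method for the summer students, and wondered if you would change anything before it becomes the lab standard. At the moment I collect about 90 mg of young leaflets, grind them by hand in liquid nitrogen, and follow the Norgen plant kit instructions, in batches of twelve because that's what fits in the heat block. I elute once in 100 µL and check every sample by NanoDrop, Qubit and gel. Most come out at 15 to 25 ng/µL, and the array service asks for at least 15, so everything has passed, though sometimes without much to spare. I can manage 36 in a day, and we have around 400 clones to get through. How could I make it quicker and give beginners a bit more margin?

I'd keep the kit and change the lysis, grinding, elution and checking.

- Try the 10 minute lysis at room temperature, about 25 °C, so you can skip the heat block and run 24 at once, centrifuge permitting. With this kit it can also raise yield from young eudicot crop leaves, possibly because fewer polysaccharides dissolve and hinder binding. Avoid a cold bench, where the buffer's CTAB can precipitate.
- Use a bead mill if you can borrow one, since hand grinding is slow and varies most between beginners. Start with two 30 second runs at 25 Hz, using frozen tissue and steel beads in 2 mL tubes rated for cold milling.
- Elute in 60 µL of buffer warmed to 65 °C, with a 5 minute wait. This should raise concentration for a small loss in total yield, but check the service's minimum volume.
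- Replace weighing with a leaf punch count calibrated to about 80 mg, so students don't overload columns.
- Keep Qubit for everything, but run NanoDrop and gels only on each student's first batch and about one sample in ten, if the service allows.

Compare the old and new methods on twelve clones before finalizing it. Unheated lysis may not suit potato, so include equal portions of each powder that differ only in lysis temperature. If 65 °C does better, add a second heat block or a water bath. With a mill, 48 to 72 a day is a reasonable target after training. If this becomes an annual job, consider a 96-well kit.

Have students start with twelve samples, including a known good clone, and freeze spare tissue from every plant. Prelabeled tubes in plate order will help prevent swaps, which no concentration check will catch.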